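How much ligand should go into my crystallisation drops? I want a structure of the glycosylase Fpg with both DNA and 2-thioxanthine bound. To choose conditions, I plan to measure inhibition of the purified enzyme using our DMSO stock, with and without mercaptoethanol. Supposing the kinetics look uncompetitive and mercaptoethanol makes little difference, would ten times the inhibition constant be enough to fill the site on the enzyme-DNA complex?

That constant will not give you occupancy. In DMSO, 2-thioxanthine forms a disulfide that oxidises Fpg's zinc-finger cysteines, expels the metal and inactivates the enzyme irreversibly. The pure thione, which you hope to see bound, is inactive at 400 µM. Neither uncompetitive plots nor poor mercaptoethanol protection establishes reversible binding: at 10 mM compound, equimolar thiol only slows zinc loss by up to about half. Do the following before committing protein to drops.

1. Prepare 200 µl of 5 µM Fpg and 100 µM PAR, a zinc indicator, in 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% DMSO. Add 10 mM compound or solvent and follow absorbance at 500 nm at room temperature, in triplicate.

2. Calibrate with zinc sulfate and fit zinc released per enzyme to A(1 − exp(−kt)), where A is the final amount and k the rate constant. Repeat with 10 mM mercaptoethanol, include a mercaptoethanol-only control and compare k. This resolves partial protection, although it uses far more compound than inhibition needs and does not tell you why zinc leaves.

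3. Assay activity at 0.2 mM compound with and without 1 mM TCEP, added before the enzyme, alongside solvent and TCEP-only controls. This matters most for your decision, because TCEP reduces disulfides essentially irreversibly and largely prevents this inhibition. Protection points to the stock, whereas persistent inhibition makes a disulfide unlikely.

4. Look for the disulfide in your stock by LC-MS, and assay fresh, reduced compound prepared without DMSO.

5. Measure the treated protein's mass and read it together with the PAR result to confirm finger damage. TCEP protection alone is insufficient, since it also occurs with some enzymes that have no cysteines.

Expect zinc loss, protection by TCEP and no inhibition by the fresh thione. With those results, abandon the tenfold calculation and the drops based on it, and reframe the structural project around the oxidised finger.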